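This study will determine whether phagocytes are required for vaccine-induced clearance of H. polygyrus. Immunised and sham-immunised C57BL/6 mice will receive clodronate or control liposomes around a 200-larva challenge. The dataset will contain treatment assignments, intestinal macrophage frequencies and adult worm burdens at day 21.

The primary contrast will be immunised depleted versus immunised undepleted mice, with a confidence interval, because the sham-immunised depleted arm may be lost. Larval emergence on days 7–9 can cause fatal gut haemorrhage when phagocytes are impaired. Unlike CCR2 deletion, clodronate may also kill over half of immunised animals.

Because that estimate is weakly supported, a pilot with humane endpoints, including uninfected depleted mice, will check it. Mortality will trigger matched sampling on days 5–6. Survival will accompany every burden, survivor counts will be flagged as potentially biased, and interaction testing will require four largely intact arms.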